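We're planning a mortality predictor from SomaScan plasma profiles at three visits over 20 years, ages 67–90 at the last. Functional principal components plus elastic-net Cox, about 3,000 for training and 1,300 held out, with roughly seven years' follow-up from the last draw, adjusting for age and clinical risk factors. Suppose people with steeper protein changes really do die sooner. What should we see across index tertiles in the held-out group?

My first thought is that some people will already be terminally ill at the last draw, and their illness could steepen their protein trajectories. That would matter for a claim that the changes cause death, but for prediction, detecting illness is legitimate signal. Could it account for the whole gradient? Deaths in the first year or so would have to carry nearly all the association, which seems unlikely over seven years. I'd expect some early inflation, and omitting the first two years would show how much.

I also wonder about survival to the third visit, which removes some of the fastest decliners. That may narrow the spread, but people aged 67 to 90 still vary widely in health, and the same selection applies to both sets. Starting the clock at the last draw correctly avoids counting time that participants had to survive.

So, with the components, model and cut points fixed in training, I'd expect mortality to rise stepwise from the lowest to the highest held-out tertile. Roughly 430 people per tertile, with probably a few hundred deaths overall, should show a moderate gradient clearly, although the middle and lowest groups may overlap. The separation should be somewhat smaller than in training and shrink, but persist, after adjustment for age and clinical risk factors.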